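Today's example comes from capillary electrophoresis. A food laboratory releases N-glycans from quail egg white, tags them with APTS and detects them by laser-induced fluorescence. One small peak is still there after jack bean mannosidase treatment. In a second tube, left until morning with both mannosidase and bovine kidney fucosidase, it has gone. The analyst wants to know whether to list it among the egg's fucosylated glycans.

Treat a fresh aliquot with β-N-acetylglucosaminidase alone, and run it beside untreated material. If the peak moves, it bears terminal GlcNAc, which explains its resistance to mannosidase. Because it could bear fucose as well, obtain its composition by mass spectrometry, counting 146.06 Da per fucose and 203.08 Da per GlcNAc. List it as fucosylated only if fucose is there.

Why wasn't disappearance enough? The kidney preparation may itself contain glucosaminidase, at up to roughly 0.2%. Given all night, that appears sufficient to expose the arm of a scarce glycan, and mannosidase does the rest. All this happens in the tube, so a capillary is fooled just as a chromatography column would be.

Direct evidence for this explanation is limited, but you can test your own vial. Give it a GlcNAc-capped standard lacking fucose, using your sample's amount, dose and time. If the cap is lost, repeat with recombinant fucosidase. Whatever the answer, measure abundance in the untreated electropherogram, because resistance to mannosidase is often only partial.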